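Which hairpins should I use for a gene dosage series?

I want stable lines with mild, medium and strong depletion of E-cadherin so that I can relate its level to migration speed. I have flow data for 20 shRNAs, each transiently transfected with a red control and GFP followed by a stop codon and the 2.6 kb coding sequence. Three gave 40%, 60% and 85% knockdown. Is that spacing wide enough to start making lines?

You may not have that spacing. A 2.6 kb insert can understate knockdown, and the shortfall tends to grow with distance from GFP. Your medium hairpin could really be strong, leaving two lines with similar depletion and a misleading plateau in migration.

Remeasure all 20 before choosing:

1. Divide the target into overlapping pieces of about 400–650 bp, keeping sites near GFP with a few dozen flanking bases.
2. Make one reporter per piece, placing it in the sense orientation just after the stop codon.
3. Transfect each hairpin with its own reporter and the red plasmid. Include empty-vector and non-targeting controls for every piece.
4. After 48 hours, calculate green and red indices as percent positive times geometric mean fluorescence. Knockdown is 100 × [1 − (G/G₀)/(R/R₀)], where zero marks that piece's empty-vector control.

This effect has not been widely tested, so compare hairpins shared by overlapping pieces and treat gaps smaller than their disagreement as ties. Distant sites are not necessarily worse in the real transcript. Use endogenous E-cadherin levels for your final dosage axis.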